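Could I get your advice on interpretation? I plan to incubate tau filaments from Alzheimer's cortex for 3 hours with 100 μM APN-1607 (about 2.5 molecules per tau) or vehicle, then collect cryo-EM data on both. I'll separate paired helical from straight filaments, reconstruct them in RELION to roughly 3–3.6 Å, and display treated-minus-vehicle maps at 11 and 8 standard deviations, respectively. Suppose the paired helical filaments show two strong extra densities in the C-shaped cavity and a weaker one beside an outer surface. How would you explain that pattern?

A treated-minus-vehicle map shows what becomes more ordered or more abundant when the compound is added. The unassigned densities that normally accompany brain-derived tau should largely cancel, so the first question is whether anything besides ligand could leave these peaks.

Imperfect alignment, unequal scaling or a small protein movement could do so. Such residuals usually follow the backbone or appear as adjacent positive and negative features. Producing two discrete peaks above 11 standard deviations in otherwise empty space would take a substantial mismatch, which is unlikely if the maps are filtered alike and the tau core subtracts cleanly. The outer peak has less margin, and should be visible in the treated map itself.

Peak height could also be overread. APN-1607 spans several 4.8 Å rungs, so helical averaging can smear it along the axis, and its density reflects both occupancy and order. Furthermore, 100 μM is far above imaging concentrations and can populate weak sites. With about 2.5 molecules per tau, and each axially bound molecule covering several rungs, there is nominally enough for all three sites. These points limit conclusions about affinity and pose, but do not undermine the locations.

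The likeliest explanation is that APN-1607 binds at two major sites within the C-shaped cavity and at one minor site on the outside. Stacked side chains form long grooves that suit a flat, elongated molecule, probably lying roughly parallel to the filament axis, while the more exposed site holds it less often or less rigidly. The two strong densities are the best candidates for tracer binding, although showing which is occupied at PET concentrations would require affinity measurements. Comparison with straight filaments should use matched resolution and scaling, since contours at 11 and 8 standard deviations do not share an occupancy scale.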